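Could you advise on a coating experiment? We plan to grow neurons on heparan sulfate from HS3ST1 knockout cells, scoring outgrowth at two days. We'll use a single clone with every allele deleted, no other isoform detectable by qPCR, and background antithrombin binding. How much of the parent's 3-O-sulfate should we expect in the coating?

Contaminating wild-type cells would be most people's concern, but a fully deleted clone removes it.

You are, however, judging a mixed population through one binding protein, and whatever it binds poorly drops out of the count. An oxidised form of the enzyme PTEN similarly fades from antibody blots, probably because the recognition site is masked, although the protein remains.

Antithrombin overlooks many 3-O-sulfated motifs, so your coating may look far more depleted than it is. Normal outgrowth could then wrongly clear the modification.

Neither of your negative checks shows absence. Be prepared for roughly three-quarters to remain, though that figure has little replication. Digest purified material from both genotypes with heparin lyases I and II, and measure tetrasaccharides and disaccharides by LC-MS/MS with carbon-13 standards. If outgrowth is unchanged, say only that it doesn't need HS3ST1-dependent, antithrombin-binding sites.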